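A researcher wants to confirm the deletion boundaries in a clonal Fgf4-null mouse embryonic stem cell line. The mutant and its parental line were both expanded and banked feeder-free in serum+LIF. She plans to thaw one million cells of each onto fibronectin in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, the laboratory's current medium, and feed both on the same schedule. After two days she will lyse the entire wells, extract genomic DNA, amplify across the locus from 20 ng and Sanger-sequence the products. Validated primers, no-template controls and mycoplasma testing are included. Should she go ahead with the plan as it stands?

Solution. The required result is a DNA sequence across a deletion junction. The culture step therefore only has to deliver enough genomic DNA from the right cells, and each possible difficulty can be judged against that requirement.

Start with the genotype and the medium. Fgf4 is the main autocrine activator of ERK in mouse embryonic stem cells, and its loss impairs entry into differentiation while leaving self-renewal intact. PD0325901 suppresses that same pathway in both lines, and CHIR99021 and LIF support the undifferentiated state. The mutant consequently needs no added FGF4. The inhibitor could mask a difference between the lines in a signalling experiment, but it cannot alter where a deletion begins and ends.

Next consider thawing serum-grown cells directly into serum-free medium. Some may die or attach loosely, even on fibronectin, and the two lines may recover unequally. A diploid mouse cell contains about 6 pg of DNA, so one million cells represent about 6 µg, and a 20 ng reaction needs the equivalent of roughly 3,300 cells. If only a tenth survived, with no division and half the DNA lost in extraction, there would still be 300 ng, enough for fifteen reactions.

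Then ask whether the template could misrepresent the clone. Residual feeders would contribute wild-type Fgf4 sequence, but both banks were made without them. Selection during the medium change has little to act on, because the mutant is clonal and the cells share the same edited locus. The methylation loss and chromosomal instability associated with prolonged MEK inhibition will not rewrite a junction in two days. If the two alleles carry different deletions, that would ordinarily show as separate bands or overlapping traces, whichever medium was used.

Yes, she should go ahead as planned. The DNA supply has a wide margin, the parental line provides the comparison, and the stated controls suit the question. It is very likely that she will obtain the boundaries without any change to the procedure.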